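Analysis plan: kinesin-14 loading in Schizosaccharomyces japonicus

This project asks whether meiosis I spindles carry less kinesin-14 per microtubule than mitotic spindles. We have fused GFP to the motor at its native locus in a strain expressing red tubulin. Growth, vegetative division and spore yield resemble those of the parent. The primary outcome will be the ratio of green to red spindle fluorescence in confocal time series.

Restrict the primary outcome to spindle phases in which tagged and untagged cells behave alike. To identify them, film both strains through rich-medium mitosis, mating-medium mitosis and meiosis I. Compare duration, length, velocity and protrusions separately during assembly, metaphase and anaphase.

Our existing checks are insufficient because, in S. pombe, motor fusions that pass them can still be partly defective in meiosis I. Tagged Pkl1 can shorten the spindle, prolong metaphase and cause anaphase protrusions. Similar sensitivity is not established for S. japonicus, so these movies will test for it.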